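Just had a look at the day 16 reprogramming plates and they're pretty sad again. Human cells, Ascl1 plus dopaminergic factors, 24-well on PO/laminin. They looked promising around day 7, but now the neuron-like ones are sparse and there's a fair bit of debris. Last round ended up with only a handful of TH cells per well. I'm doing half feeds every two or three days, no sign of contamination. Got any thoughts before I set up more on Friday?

My best bet is that the cells start converting and are then lost through poor attachment or too little survival support. Both tend to show up in the second week, as the cells become neuronal.

Look at a well just before and after a feed. Intact cells lifting, clumps or peeling edges point to attachment. For Friday, use fresh laminin at 10 µg/ml, add 5 µg/ml fibronectin, and don't let the coating dry. Feed slowly down the wall, add 1 µg/ml laminin weekly, and avoid replating once neurites appear.

If cells are fragmenting where they sit, survival is more likely. Make sure they have BDNF and GDNF at 10 to 20 ng/ml, 0.5 mM db-cAMP and 200 µM fresh ascorbate from the first week, with B27 that contains antioxidants. Sparse neurons do badly, so also try twice your usual seeding density. Your feeding schedule sounds fine.

The other possibility is stress from the factors or compounds. Death in untransduced wells on the same medium implicates the medium, so withdraw valproate and any ongoing selection earlier if you use them. Death only in transduced wells suggests trying half the viral dose, assuming you use virus.

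Before Friday, fix a couple of the current wells and stain for TH and MAP2 or TUJ1. If few neurons remain but many of them are TH-positive, survival is the main problem. If hardly any are, check delivery of the dopaminergic factors too, because Ascl1 alone can give promising shapes without TH. For adult fibroblasts or glial progenitors, REST knockdown is also worth adding.

Low TH can also mean the medium doesn't suit your starting cells, especially NDiff227 with the usual small molecules. For glial progenitors, try B27/Neurobasal with growth factors but no CHIR, SMAD inhibitors or valproate. Adult fibroblasts benefit from CHIR and SMAD inhibitors, so keep those and try 1:1 DMEM/F12:Neurobasal with N2 and no valproate. Lines may differ, so compare it with your current medium.

I would keep Friday to one plate, with your current conditions, improved coating and support, and that improved version with higher density, half the virus or the alternative medium. Run triplicates plus untransduced controls, and photograph the same fields on days 7, 10 and 14. If everything still crashes, grow them on primary rodent astrocytes, which is the most dependable rescue, and identify your cells with a human nuclear antibody.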